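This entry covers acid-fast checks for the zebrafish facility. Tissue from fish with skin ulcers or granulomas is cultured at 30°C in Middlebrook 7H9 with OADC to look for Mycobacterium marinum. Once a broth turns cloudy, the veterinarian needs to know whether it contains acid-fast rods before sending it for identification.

Most people would simply heat-fix and stain, but that lets many bacilli rinse away.

1. Air-dry 30–50 µL over a 1 cm circle. Use unwashed culture, because its albumin is needed.
2. Heat at 65°C for 2 hours for initial fixation.
3. Expose the bare smear to UV-C, which makes the albumin grip. Use a crosslinker (10 minutes, about 3.5 mW/cm²) or a closed cabinet's germicidal lamp (at least 4 hours).
4. Stain with normal precautions, because cells may survive.
5. Initially, compare counts with paper-shielded duplicates, because lamps vary.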